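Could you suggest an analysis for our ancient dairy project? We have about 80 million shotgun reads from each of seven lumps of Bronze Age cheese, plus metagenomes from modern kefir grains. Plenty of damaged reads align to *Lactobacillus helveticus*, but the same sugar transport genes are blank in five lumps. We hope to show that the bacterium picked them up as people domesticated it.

Those five lumps might contain a related species whose reads settle on your reference. Dental calculus offers the warning: *Candidatus* Tannerella abscondita, common in old samples, aligns to *T. forsythia* but has neither prtH nor forsylisin, creating a false history of virulence gain. I don't know whether your lactobacilli do likewise, but you can find out.

1. Build and bin a separate assembly for every cheese and kefir sample. Require completeness of 50% or more and contamination below 10%.
2. Add cultured and metagenomic *Lactobacillus* genomes of all ages, named or otherwise.
3. Group them at 95% average nucleotide identity, and verify the groups with trees from universal and species-derived markers. Your claim depends on old and new genomes belonging to one group.
4. Remap against representatives of all groups together, noting mixed lumps.
5. Annotate uniformly and compare transporter frequencies by age within each species. Verify absences in the reads, treating genes near 35% GC cautiously.

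If the contrast exists only between groups, you have sampled different species and have no evidence of acquisition.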